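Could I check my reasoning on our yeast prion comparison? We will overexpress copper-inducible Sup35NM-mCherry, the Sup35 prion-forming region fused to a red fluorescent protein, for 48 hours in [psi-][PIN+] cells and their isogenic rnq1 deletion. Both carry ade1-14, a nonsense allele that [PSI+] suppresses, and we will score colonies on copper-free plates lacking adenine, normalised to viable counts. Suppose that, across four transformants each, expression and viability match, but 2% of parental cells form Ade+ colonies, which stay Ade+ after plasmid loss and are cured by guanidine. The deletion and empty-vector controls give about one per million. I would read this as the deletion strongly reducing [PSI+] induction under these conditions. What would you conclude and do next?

A fall from 2% to about one per million is roughly twenty-thousandfold, so any rival explanation has a lot to account for. Lower expression or greater toxicity in the deletion will not do, because expression and viability match. An odd clone is also implausible across four transformants each.

Could the parental colonies be something other than [PSI+]? Chromosomal suppressors would survive plasmid loss, but would not be cured by guanidine or depend so strongly on overexpression. Temporary sequestration of Sup35 by the fusion could cause readthrough, but would disappear with the plasmid. Your colonies behave as the prion should.

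That leaves something you have not directly measured, which is whether a deletion cell that acquired [PSI+] would form an Ade+ colony. If Rnq1 were needed to maintain the prion or express its suppression phenotype, induction could be normal and the resulting prions simply lost or invisible. Here I am relying on established yeast biology rather than your data: [PSI+] propagates and suppresses ade1-14 without Rnq1, whereas the prion form of Rnq1, the usual basis of [PIN+], promotes its initial appearance. The strains are isogenic and carry the same reporter, so nothing suggests a detection failure, let alone one of this size. Reduced induction is much the stronger account.

I would conclude with high confidence, as you do, that deleting RNQ1 strongly reduces [PSI+] induction under these conditions. Because the deletion sits at the empty-vector background, its rare colonies need not be prions at all, and the result is best described as induction reduced to the assay's background. The deletion necessarily removes the Rnq1 prion along with the protein, so this fits the expected requirement for [PIN+], and your wording claims no separate role for soluble Rnq1.

Go ahead and write it up with the frequencies for each transformant and the plasmid-loss and curing results you describe. This claim needs no further experiment.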